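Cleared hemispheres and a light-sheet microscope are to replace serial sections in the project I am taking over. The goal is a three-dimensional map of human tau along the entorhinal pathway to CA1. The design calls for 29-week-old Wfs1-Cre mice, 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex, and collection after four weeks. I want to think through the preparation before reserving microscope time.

Whatever I image with, needle depth will shape the map. I cannot count on Wfs1-Cre to exclude the dentate gyrus, which receives tau after injection at DV −3.7 mm while CA1 labels less strongly. For a bright CA1 projection and a largely unlabeled dentate, I need DV −3.3, at AP −4.85 and ML +3.45 mm from bregma. A small pilot of both depths, with a reporter and ordinary HT7 sections at four weeks, comes first. When that confirms my targeting, I will inject the animals for clearing at −3.3.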